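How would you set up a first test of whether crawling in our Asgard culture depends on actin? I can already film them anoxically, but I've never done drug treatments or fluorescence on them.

I'd film crawling with and without an actin inhibitor in your existing setup, which needs no fluorescence. Swinholide A is my first choice, since some drugs against eukaryotic actin, such as cytochalasin B, do little in Loki.

1. Let the stocks become anoxic in the tent, then try 5, 50 and 500 ng/ml (3.6 to 360 nM) as a pilot range.
2. Include untreated and matched DMSO controls, at 1% or less, with resazurin to reveal oxygen leaks.
3. Film for 30 minutes before dosing and again about 90 minutes afterwards.
4. Score speed, fraction moving and protrusion shape blind, in about 30 cells per condition, then repeat with three cultures.

Dose-dependent slowing of intact cells supports a role for actin, while no effect is inconclusive. Either way, try jasplakinolide next, since it perturbs actin by a different mechanism.

To see the actin later, try original SPY650-FastAct (1:1,000, at least three hours), as FastAct_X and SiR-actin barely stain Loki. It can slow protrusions, so keep measuring speeds in unstained cells.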